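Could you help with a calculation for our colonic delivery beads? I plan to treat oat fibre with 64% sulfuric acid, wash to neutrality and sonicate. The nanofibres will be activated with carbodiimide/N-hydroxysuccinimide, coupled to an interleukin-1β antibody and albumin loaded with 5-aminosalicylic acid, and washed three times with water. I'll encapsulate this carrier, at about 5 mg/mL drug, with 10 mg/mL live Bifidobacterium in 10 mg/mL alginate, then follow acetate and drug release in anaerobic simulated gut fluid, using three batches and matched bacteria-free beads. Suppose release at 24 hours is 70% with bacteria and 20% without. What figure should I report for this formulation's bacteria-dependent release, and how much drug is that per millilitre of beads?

The bacteria-free beads capture diffusion and alginate swelling, so subtracting their release gives the part that depends on bacteria.

One concern is that 5 mg/mL 5-aminosalicylic acid, about 33 mM, could inhibit the bacteria packed beside it. However, bound drug is not all available to them, and freed drug diffuses into the surrounding fluid. Inhibition severe enough to disable them would bring the two groups together, which your large gap argues against, and acetate will show directly whether they are active. Any partial inhibition is part of this formulation's performance and needs no correction.

The water washes could also remove loosely bound drug. That affects the mass only if 5 mg/mL describes your starting input; I take it as the content of the finished beads.

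Report bacteria-dependent release as 70% minus 20%, or 50 percentage points of the loaded drug at 24 hours. That is about 2.5 mg per millilitre of beads, from 3.5 mg/mL released with bacteria against 1.0 mg/mL without.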